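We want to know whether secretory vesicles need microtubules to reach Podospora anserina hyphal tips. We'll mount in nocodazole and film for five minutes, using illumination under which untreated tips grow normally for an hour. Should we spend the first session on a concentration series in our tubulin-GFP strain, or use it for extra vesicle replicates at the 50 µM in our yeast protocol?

Best answer. Light damage is what most people would raise, but your tips tolerate that illumination far longer than you will film.

What matters is that one option trusts a single strength established on a different target. Below its own threshold, a responsive system can look inert, however often you repeat the test. Embryonic neurons do this on stripes of guidance protein: a coating that repels one population leaves another evenly spread, although fivefold more makes it accumulate on the stripes.

Your hyphae could be that second population. If 50 µM leaves tracks intact, vesicles may keep arriving, and extra replicates would only make you more confident that microtubules are dispensable.

So run the series. Mounting Podospora in even 175 µM can leave bundles, and near-complete, immediate loss can take about 350 µM. The reason hasn't been established and experience differs among labs, so let your own hyphae decide. Make a 33 mM stock in DMSO, warming gently if necessary. Cover 30 to 350 µM in roughly twofold steps, using 10.5 µL per mL for the highest, and check for crystals. Pick the lowest dose that clears bundles by your first frame. Then film vesicles at that dose, with DMSO matched and a washout to see whether delivery resumes.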